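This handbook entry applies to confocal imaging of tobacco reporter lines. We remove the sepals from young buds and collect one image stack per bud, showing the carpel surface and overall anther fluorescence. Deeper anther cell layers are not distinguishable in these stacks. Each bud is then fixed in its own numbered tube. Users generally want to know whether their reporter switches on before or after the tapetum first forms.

1. Section every imaged bud. Open carpels cannot establish that the tapetum is absent, whatever the staging table suggests, because its inner layer precedes fusion by about two days under short days.
2. Record inner tapetum, outer tapetum and fusion separately, since they need not coincide.
3. Plot these scores and fluorescence against pistil length from the sections, which keeps increasing while the carpels remain open. Read the order of events from this plot.
4. Keep buds that contradict the table, because they expose unreliable markers.
5. Repeat for each line and light regime, since the timing is only sparsely established.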